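Dear student,

Can an enzyme kill cells while its gene is switched off? Bacteria carrying a mobile DNA element and a hyperactive enzyme that moves it can die out before anyone induces them. Probably a trickle of expression suffices to damage their DNA. Turning something down may leave plenty to act.

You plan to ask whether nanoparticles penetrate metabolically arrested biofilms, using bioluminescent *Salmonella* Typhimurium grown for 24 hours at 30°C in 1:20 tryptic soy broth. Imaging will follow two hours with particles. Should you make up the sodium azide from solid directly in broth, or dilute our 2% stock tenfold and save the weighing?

Your arrest, like that genetic switch, is assumed complete, and whatever escapes it can still influence the outcome. The diluted stock gives 0.2%, which leaves these cells active, so you might call penetration passive when cells assist it.

Use the solid, because these biofilms need about 6% (w/v) for two hours. That is 0.60 g made up to 10 mL, a potentially lethal amount, so use the hood and avoid acid. Test 0.5–10%, read luminescence every 15 minutes, and maintain the lowest dose that keeps it at background. Biomass survives 6%. Finally, wash some wells free of azide: any penetration that needs metabolism should return.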